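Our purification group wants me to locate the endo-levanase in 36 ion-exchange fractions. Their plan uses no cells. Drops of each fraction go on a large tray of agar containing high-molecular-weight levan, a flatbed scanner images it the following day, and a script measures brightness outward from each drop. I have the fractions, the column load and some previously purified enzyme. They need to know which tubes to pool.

The decision that matters most is what the script counts as a signal. Partial cleavage can make levan agar more opaque, and this happens without cells. Plenty of enzyme can give a transparent centre inside a turbid ring, while a weaker fraction may give turbidity alone. Searching only for clearing could miss active tubes, and averaging over a whole spot could let centre and ring cancel. I'll keep each radial profile and flag departures from background in both directions.

1. I'll cast the tray with LB agar and 5 g/L dialysed levan, then apply 5 µL of each fraction and of the load. Matching buffer blanks and about 20 µg of pure enzyme in 5 µL will be my controls.
2. After overnight incubation at room temperature, I'll scan it and list turbid and clear regions separately. Either puts a fraction on the candidate list.
3. I'll core the agar under the drops, in each region, at its edge and at a distance, then melt the cores at 100°C.
4. I'll spot 0.5 µL of each on a silica thin-layer plate, with lanes for levan, fructose, sucrose, 1-kestose and nystose.
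5. Working in the fume hood, I'll develop it twice with 90:65:15 chloroform, methanol and water by volume.
6. I'll dip it in water-saturated butanol containing 1 M phosphoric acid and 3% urea, then bake it at 120°C for 10 minutes.

Whole levan stays where it is loaded. A ladder that is missing from blanks and distant cores supports endo activity. Fructose alone suggests exo activity, but lengthy endo-digestion also produces fructose and disaccharide, so uncertain fractions get a liquid time course.

The dose needed for clearing is unknown, and the evidence covers one enzyme on one levan. I'll validate the script against a pilot chromatogram and set the pool boundaries by initial reducing-sugar release.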